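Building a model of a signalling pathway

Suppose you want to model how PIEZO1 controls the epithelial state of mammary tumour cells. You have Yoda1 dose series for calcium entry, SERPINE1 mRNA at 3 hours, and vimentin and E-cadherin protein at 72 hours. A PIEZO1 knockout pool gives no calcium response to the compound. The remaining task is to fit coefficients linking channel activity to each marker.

Each coefficient should describe only the response that removing PIEZO1 eliminates. Calcium imaging cannot supply that information, because it covers minutes, and days of exposure may let Yoda1 act through other routes. Slow effects often vanish with the channel, even at four days. However, protein changes can partly persist where early transcription is clearly weakened. Evidence for this is narrow and laboratories differ, so test your own line before fitting.

Run the dose series in knockout and scrambled-guide cells together, with time-matched vehicle, in at least three independent experiments. For every marker, calculate the retained fraction:

R = log(treated/vehicle in knockout) / log(treated/vehicle in control)

Zero means full dependence, and one means none. Report the uncertainty, and test the genotype-by-treatment interaction, matched by experiment. Build the model on doses and markers with strong control responses and low R, confirmed by siRNA.

Leave any remainder unassigned. A pool can contain cells with working channels, so an off-target term is justified only if the response survives in validated null clones.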